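This guidance is for comparing microvessel density between normal human breast and breast tumors in tissue sections. Staining for CD31 alone can undercount normal vessels and exaggerate any increase in tumors. Normal lobular capillaries can stain for CD36 with no detectable CD31 or von Willebrand factor, whereas invasive carcinoma vessels are CD31-positive and largely lack CD36. Vessels around ductal carcinoma in situ span both patterns. In normal lobules, roughly two-thirds of CD36-positive cells other than adipocytes can lack both conventional markers, though that share can include pericytes and is not the fraction of vessels missed.

These capillaries have a distinct, CD36-rich endothelium. Its CD31 is probably often present but too low for the stain to detect. Some CD36-only signal may also come from pericytes around vessels that a more sensitive CD31 stain would reveal.

Results differ between labs, so check your own assay first. Co-stain a few normal and carcinoma sections for CD36, laminin and CD31, using both routine and more sensitive CD31 conditions, and confirm CD36-only structures as vessels by a laminin sheath plus at least one of a lumen, single-file red cells or continuity with CD31-positive vessels. Then compare counts by CD31 alone with counts by either marker, making sure to sample inside lobules.

If CD31 misses vessels, first try counting every validated vessel that carries either marker. One way to set this up is to stain both on the same section, set thresholds against controls lacking primary antibody, remove adipocytes by morphology, and use vimentin to exclude CD31-positive plasma cells. Count each vessel once, together with its pericytes, and score stroma within and between lobules separately. Report the CD36-only, CD31-only and double-positive shares alongside total density.

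To size the bias, calculate m = CD36-only vessels / all vessels for each group. Provided the two markers together find every vessel, CD31 alone inflates the tumor-to-normal ratio by a factor of (1 − m in tumor) / (1 − m in normal).

The pattern applies to human breast sections and is weaker by flow cytometry, which detects CD31 on more of these cells. In other organs, co-stain a few sections before committing to a larger panel.

CD36 adds little to CD31 for counting larger normal breast vessels or vessels within invasive carcinoma. For comparisons that include normal lobules, keep CD31 alone if your routine or more sensitive stain finds nearly all validated capillaries, and use that stain throughout. Otherwise, default to counting vessels that carry either marker.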